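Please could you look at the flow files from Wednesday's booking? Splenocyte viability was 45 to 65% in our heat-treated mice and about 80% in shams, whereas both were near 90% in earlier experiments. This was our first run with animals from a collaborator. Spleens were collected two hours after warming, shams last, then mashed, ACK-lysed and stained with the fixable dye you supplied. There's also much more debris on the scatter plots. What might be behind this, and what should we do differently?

I can't see the files here, but my best guess is a processing problem on top of real heat injury. The fall in shams suggests something affected every sample.

- Delay or harsh preparation is likeliest. If spleens were processed together, the heated ones also waited longest. Alternate groups, keep spleens in cold medium with 2% serum, mash gently and promptly, and limit ACK to one or two minutes before quenching.
- The collaborator's mice may have overheated, or responded more strongly, since heat and corticosterone both kill lymphocytes. Check their strain, age, health report and temperature records, and allow one to two weeks of acclimatisation. Strains can need chamber settings several degrees apart, so if theirs is a different strain or ran hot, pilot two or three from about 5 °C below your usual setting, stepping up as body temperature allows.
- Debris or residual red cells may be distorting the percentage. Regate on singlet leukocytes, using CD45 if included, without excluding small dead cells. Compare dye separation with your earlier runs.

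First, plot viability against collection order. Deterioration with waiting time within each group points to handling. Then process a sham and a heated mouse from each source side by side, matched on body temperature, counting viable cells before and after ACK. Poor viability straight after mashing only in heated mice suggests injury, whereas a later drop implicates the preparation.

If the difference survives prompt, gentle processing, treat it as biological, and add annexin V and absolute counts. Be cautious with Wednesday's subset frequencies, as cell death is selective.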